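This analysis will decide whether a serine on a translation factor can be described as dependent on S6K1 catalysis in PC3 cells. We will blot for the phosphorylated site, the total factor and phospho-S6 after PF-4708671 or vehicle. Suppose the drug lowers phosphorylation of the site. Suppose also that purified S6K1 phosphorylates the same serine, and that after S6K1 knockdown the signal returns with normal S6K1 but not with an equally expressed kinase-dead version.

A signal can fall under PF-4708671 through lost catalysis, through some other change to S6K1, or through an off-target effect. In unstressed PC3 cells, the drug suppresses phospho-S6 while raising S6K1's Thr389 phosphorylation, and it lowers tubulin acetylation. Sulforaphane stress in mouse fibroblasts also suppresses phospho-S6, yet moves both other readouts the opposite way. Trouble therefore arises when the drug alone is used to assign an effect to catalysis, or when it replaces a stressor. A stress question would call for trying the stressor first and comparing the two side by side before any substitution.

Our claim involves no stress, and it has support independent of the drug. The purified enzyme shows that S6K1 can phosphorylate this serine. Rescue by normal but not kinase-dead S6K1 shows that cells need its activity, since merely supplying the protein is insufficient.

We will confirm inhibition by phospho-S6, divide the site's signal by total factor, and compare drug with vehicle as usual. Given those readings, we will report the site as dependent on S6K1 catalysis.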